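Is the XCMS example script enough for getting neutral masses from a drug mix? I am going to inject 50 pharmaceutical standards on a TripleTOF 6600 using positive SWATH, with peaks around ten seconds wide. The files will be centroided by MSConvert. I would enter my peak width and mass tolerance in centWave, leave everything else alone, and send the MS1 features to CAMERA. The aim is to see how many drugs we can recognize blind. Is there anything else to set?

Yes, change `prefilter`. Left at `c(3, 100)`, it throws out every mass trace without three scans above an intensity of 100. On your setup, you will still see most drugs as [M+H]+, but about 70% of the accompanying adducts and fragments will be gone, and the sodium adducts almost entirely. CAMERA reasons from the gaps between related ions, so half or more of your detected drugs would get no neutral mass. Better width and tolerance values won't bring those ions back, and CliqueMS suffers from the same missing input.

Here is what I would do:

1. Open the raw spectra for about ten drugs, including low-response and early ones, and list the adducts and fragments that co-elute with each. Don't assume that a decent PeakView signal is safe, as ions above 500 cps can be dropped.
2. Detect peaks using `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. This is the big gain, taking you from about half of compounds having a partner ion to about 90%. The feature table will grow around 2.5-fold.
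3. Compare the table with your list. If partners are still absent, decrease `snthresh` to recover more.
4. Group by retention time, then run `groupCorr` with `cor_eic_th` below its default before annotating adducts. Strict shape matching separates ions that belong together. The best value and the price in mistaken merges are unresolved, so look at drugs that elute close together.
5. Carry unpaired ions forward as tentative [M+H]+. Even with the prefilter disabled, CAMERA misses or misassigns around a fifth of standards.
6. For the leftovers, run findMAIN or mzAdan on groups made by retention time alone. You will recover more drugs and have more candidates to verify.

Save the version with `prefilter = c(0, 0)` as your working script, and score it on retained partners and correct masses.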